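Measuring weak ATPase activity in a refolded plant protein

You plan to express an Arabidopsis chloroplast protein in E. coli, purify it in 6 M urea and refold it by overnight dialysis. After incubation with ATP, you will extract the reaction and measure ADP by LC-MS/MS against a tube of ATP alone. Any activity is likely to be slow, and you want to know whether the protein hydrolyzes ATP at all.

The tube of ATP alone measures spontaneous breakdown, but misses any ADP that enters with the protein. Synechocystis PspA prepared this way can show traces of ATP and ADP when none was added. Your plant protein may or may not do so, and such traces could pass for slow hydrolysis, so reserve enough protein to check.

1. With fresh reagents, extract two amounts of protein that has never received ATP, each in replicate. Extract buffer alone beside them.
2. Inject a solvent blank and confirm that it is clean. Run these extracts next, ahead of any standards or ATP reactions.
3. Spike the extracts with trace amounts of ATP and ADP and reinject them. If you cannot detect the spikes, improve sensitivity and repeat.
4. If the blanks show nucleotide, remove the contamination or instrument carryover and repeat.
5. If the signal exceeds the blanks and grows with the amount of protein, the preparation contains nucleotide. This does not tell you how it got there, but it does mean measuring every batch. If the unspiked extracts show nothing and the spikes are visible, this batch needs no correction.
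6. In the main experiment, keep the ATP-only tube and add protein from the same batch without ATP, incubated and extracted exactly like the reactions. Extract and inject buffer blanks among the reactions too, since a separate clean run cannot show what spreads from them.
7. If the preparation carries enough to affect the answer, first try subtracting its content: net ADP per mole of protein = (ADP with protein and ATP − ADP with ATP alone)/protein − (ADP in untreated protein)/untreated protein. Use moles throughout, with matched volumes. A net gain will not register added nucleotide that simply replaces what was bound.

Report hydrolysis when the buffer blanks are clean and the net ADP clearly exceeds the scatter among replicates.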